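Finding a few tumour cells among millions of blood cells is a job for fluorescent antibodies. A one-step stain can perform handsomely on cells packed with its target protein while overlooking most of those with a meagre supply. It takes a brighter method to bring many of them into view.

Malaria researchers locate proteins by making parasites leaky with a drug and detergent, then seeing what stays inside. For unknown reasons, a dose that empties out the standard marker can leave other free proteins behind, as though enclosed in organelles. The chemistry differs, but each test has been tuned to its most cooperative subject.

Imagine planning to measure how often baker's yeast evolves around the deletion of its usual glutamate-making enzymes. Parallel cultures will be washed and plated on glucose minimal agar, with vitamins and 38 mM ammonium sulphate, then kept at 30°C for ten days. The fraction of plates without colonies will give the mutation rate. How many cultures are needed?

That calculation assumes that mutants become visible under conditions established for normal cells. If they fall below the threshold, replication merely repeats the miss. Normal yeast is the cooperative subject here, while a mutant relying on a degradative enzyme in reverse may be the overlooked one. The rate would come out too low, perhaps zero.

For yeast this needs testing. In Bacillus subtilis lacking glutamate synthase, however, bypass mutants fail to appear at 25 mM ammonium sulphate and come readily at 134 mM, probably because their route is inefficient.

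So settle the substrate level before the replicate number. Pilot a series from 38 mM to the most that normal yeast tolerates, with osmotically matched controls. If ammonium is limiting, colonies should increase along it. Size the experiment from a productive concentration, and report the rate as applying to that medium.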